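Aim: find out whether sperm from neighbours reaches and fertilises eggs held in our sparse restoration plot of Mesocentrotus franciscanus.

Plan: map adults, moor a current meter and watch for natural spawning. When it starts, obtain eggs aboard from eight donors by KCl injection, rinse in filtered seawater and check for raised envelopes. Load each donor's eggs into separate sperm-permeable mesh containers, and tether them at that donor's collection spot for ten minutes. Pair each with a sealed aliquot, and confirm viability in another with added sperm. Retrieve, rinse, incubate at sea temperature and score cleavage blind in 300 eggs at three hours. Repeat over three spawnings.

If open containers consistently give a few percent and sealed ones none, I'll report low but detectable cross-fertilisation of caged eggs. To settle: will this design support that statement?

A few percent is a small signal, so I need to ask what else could make that many eggs cleave. Urchins are hard to sex externally, and injecting them may set off males on deck, while a rare hermaphrodite could contaminate its own eggs. However, the envelope check would catch earlier fertilisation, and stray sperm in an egg batch would also produce cleavage in its sealed aliquot. The same comparison covers activation by KCl or handling. At roughly three percent, I would expect about nine cleaving eggs per 300, so repeated zeros in sealed aliquots would be hard to reconcile with a shared background.

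Could a donor fertilise its own eggs at the collection spot? The species has separate sexes, and the donors are spawned aboard, with no step returning injected animals to the plot during exposure. Sperm from another urchin species is conceivable, but it would need to be released at the same time and overcome gamete recognition barriers at dilute field concentrations. That seems an unlikely explanation across three natural spawnings of the mapped population.

The containers do change what eggs experience. Mesh can slow water exchange, tethered eggs cannot drift with a sperm plume, and ten minutes samples only part of a spawning. Those effects would matter for an estimate of natural fertilisation success, but the statement is explicitly about caged eggs. Similarly, the map and current record can make particular neighbours plausible sources without proving paternity, and the proposed wording names no father. Poor eggs could depress the percentage, but the aliquot with added sperm tests that. It also shows whether three hours at sea temperature is long enough to see cleavage.

I would go ahead as planned. If open containers consistently show cleavage, sealed ones show none and the viability aliquots develop well, the risk that the signal is an artefact is small. I am fairly confident that the design supports a report of low but detectable cross-fertilisation of caged eggs.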